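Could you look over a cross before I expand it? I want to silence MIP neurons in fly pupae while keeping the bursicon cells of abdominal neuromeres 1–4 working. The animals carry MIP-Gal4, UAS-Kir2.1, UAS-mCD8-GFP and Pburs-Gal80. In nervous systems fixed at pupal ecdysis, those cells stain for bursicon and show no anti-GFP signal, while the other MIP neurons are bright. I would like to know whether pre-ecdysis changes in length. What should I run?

Go ahead with this cross. A Gal80 chosen by marker name needs replacing when it leaves your driver active in the cells you meant to protect, as CCAP-Gal80 does with MIP-Gal4. Your bursicon cells, however, are GFP-negative with your own driver, in the relevant segments and at the stage you will score, so there is no reason to try other promoters. Film these pupae alongside animals lacking Gal80 and the parental controls. Compare the time from the start of pre-ecdysis to the start of ecdysis, treating the bursicon cells as spared.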